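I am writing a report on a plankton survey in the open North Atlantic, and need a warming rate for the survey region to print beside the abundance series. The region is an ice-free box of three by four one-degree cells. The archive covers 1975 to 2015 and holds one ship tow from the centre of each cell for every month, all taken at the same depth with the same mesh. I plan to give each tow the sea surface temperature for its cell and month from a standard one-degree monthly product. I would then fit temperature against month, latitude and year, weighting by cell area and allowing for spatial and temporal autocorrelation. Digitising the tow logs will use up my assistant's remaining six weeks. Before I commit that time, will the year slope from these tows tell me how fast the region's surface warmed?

A trend fitted to ship samples can mislead when the sampling moves. If later tows lie farther south or fall more often in summer, the fitted slope can partly reflect the ships' schedule. Your archive rules that out, because every cell is represented in every month of every year. Constant depth and mesh help the abundance series, although neither affects a temperature that was never measured by the tow. With no ice, you also avoid values inferred from ice cover.

What, then, does each tow contribute to the temperature analysis? It supplies a cell and a month, which you use to look up a number in the product. Twelve cells over 41 years give 5,904 cell-months, and you have exactly one tow for each. Your finished table would therefore be the product's complete record for that box, value for value. The slope would be a valid estimate of regional surface warming, but you could obtain the identical slope without opening a single log. It would also provide no independent confirmation of the product.

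The remaining uncertainty belongs to the product and the climate. Methods of measuring sea temperature changed over those decades, and although standard products adjust for this, small biases can remain. Neighbouring cells share much of their information, so your allowance for autocorrelation is needed. The North Atlantic also varies strongly over decades, and your period begins in a relatively cool phase. The rate will describe 1975 to 2015, and should not be read as a forecast or as purely greenhouse warming. Digitising would improve none of these things.

So yes, the slope will tell you how fast the surface warmed, as well as that product can, but I would not spend the six weeks on it. Provided the coverage is as complete as you describe, the equivalence is certain. Download the twelve cells, fit your model directly, and print the rate with its confidence interval, period and source. Digitise the logs only if the plankton analysis itself needs them.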